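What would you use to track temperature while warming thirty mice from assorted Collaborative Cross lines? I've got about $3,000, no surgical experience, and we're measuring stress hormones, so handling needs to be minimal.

I'd use injectable temperature-sensing microchips with a handheld reader, such as those from UID or BMDS. They need no surgery, and thirty chips plus a basic reader may just fit your budget. Get quotes and try borrowing the reader, which is the main expense.

1. Test the reading distance through your cage before buying. It is often only a few centimetres, so you may need narrow cages or a familiar tunnel.
2. Check the chips in a water bath at 37 and 40 °C.
3. Have your vet teach you to inject them under brief isoflurane, at a consistent subcutaneous site away from the interscapular brown fat. Allow at least a week for recovery.
4. Compare chip and rectal readings during warming in a few pilot mice, because subcutaneous temperature only approximates core.
5. Habituate the mice to the reader, then scan every five to ten minutes. Lines may heat very differently, so agree a removal temperature beforehand. A chamber setting that suits C57BL/6 can overheat other strains, so start each line about 5 °C lower and step up only once its readings level off below target.
6. Treat shams identically, and collect blood at a fixed time of day within two to three minutes of disturbing the cage, before corticosterone rises.

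If you can't scan without disturbing them, borrow telemetry and ask the vet to implant it. Abdominal loggers also give true core temperature, but most offer no live reading. Thermal cameras only measure the surface, so I wouldn't rely on one.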